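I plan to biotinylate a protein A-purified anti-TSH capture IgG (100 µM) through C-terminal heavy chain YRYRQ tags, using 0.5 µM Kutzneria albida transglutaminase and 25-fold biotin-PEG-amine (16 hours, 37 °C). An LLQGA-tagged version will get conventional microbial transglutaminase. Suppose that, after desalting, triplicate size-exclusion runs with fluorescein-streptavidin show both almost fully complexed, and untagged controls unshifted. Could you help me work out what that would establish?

I first want to know whether anything besides attached biotin could shift the antibody. Cross-linking during the long incubation could make larger species, but it would have to affect most of the IgG, and 2.5 mM amine competes against it. Streptavidin fluorescence moving with the antibody, alongside unshifted untagged controls, points to tag-dependent biotinylation. Leftover free biotin would only reduce complex formation.

Then I wonder about TSH capture. The tags and linker sit at the Fc end, far from the binding sites, and IgG usually tolerates 16 hours at 37 °C. Substantial loss would require widespread aggregation or modification of the binding regions, and the unshifted controls argue against both. I think impairment is unlikely, although this assay doesn't measure binding.

I would take the result as establishing that both enzymes put accessible biotin on nearly all of their tagged antibody, with little labelling of untagged IgG. The Kutzneria enzyme with YRYRQ therefore matches the conventional system by this endpoint. Since one biotin suffices for a shift, I wouldn't claim that both heavy chains are labelled, or that the reaction rates are equal. Reduced-chain mass spectrometry would give occupancy, and a TSH capture assay would confirm function.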